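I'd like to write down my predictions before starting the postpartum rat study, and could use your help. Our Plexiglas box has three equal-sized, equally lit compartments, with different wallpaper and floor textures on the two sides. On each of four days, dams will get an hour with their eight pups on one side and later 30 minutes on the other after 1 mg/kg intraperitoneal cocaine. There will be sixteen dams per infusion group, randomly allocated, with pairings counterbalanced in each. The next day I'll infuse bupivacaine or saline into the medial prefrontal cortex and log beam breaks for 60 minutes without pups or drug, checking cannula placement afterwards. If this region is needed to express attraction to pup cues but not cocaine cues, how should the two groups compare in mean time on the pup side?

What catches my eye is the unequal conditioning: an hour with pups, always first, against 30 minutes with cocaine. That makes the pup side more familiar and could shift the baseline balance between the compartments. Would it alter the comparison, though? Both groups get the same schedule, allocation is random, and the infusions come after all learning is complete. It would matter if it left controls with no attraction to pup cues to lose, but four hour-long pairings with a litter should be a good reward for a postpartum dam, and 1 mg/kg is a modest competing cocaine dose. The shorter drug session also suits cocaine's brief action. I wouldn't change the prediction for it.

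Bupivacaine blocks sodium channels and temporarily silences the tissue around the injection. Under your hypothesis, that removes the pull of the pup cues while leaving the pull of the cocaine cues intact. Saline dams still respond to both.

I'd therefore write down that mean time on the pup side will be lower with bupivacaine than with saline. Much of the lost time should move to the cocaine side, with some possibly going to the centre, and fewer bupivacaine dams should qualify as pup-preferring. Pup-side time won't fall to zero, because the rats will still explore. Nor do controls have to favour pups overall: even if they split their time evenly, the inactivated group should shift away from the pup compartment.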